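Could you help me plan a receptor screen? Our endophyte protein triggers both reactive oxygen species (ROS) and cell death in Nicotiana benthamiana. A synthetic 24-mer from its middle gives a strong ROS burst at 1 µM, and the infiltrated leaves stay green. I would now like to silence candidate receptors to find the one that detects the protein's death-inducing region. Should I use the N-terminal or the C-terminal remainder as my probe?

A screen built on either remainder could chase a second receptor that does not exist, using a probe that lacks the real epitope. A free peptide can trigger ROS without visible death while the same segment kills as a carrier fusion. Settle that first.

1. Define the ROS core with overlapping synthetic 30-mers at 1 µM, retesting negatives at 10 µM. Trim the shared active stretch and compare half-maximal concentrations (EC50).

2. Express your exact 24-mer, the core, a core with four native residues added on each side, and serial truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin without cleaving off the carrier.

3. Titrate the full-length protein for death from about 1 nM to 1.5 µM. Choose one molarity well above its EC50 for all fusions. For an EC50 in the tens of nanomolar, 1 µM is reasonable.

4. Infiltrate the free and fused 24-mer side by side. This is the comparison your screen depends on. Put identically purified MBP and the full-length fusion on each leaf, and score days two to five in three independent experiments.

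5. Accept a negative only when the fusion repeatedly looks like MBP while a longer one kills. Verify it by mass, as a gel barely shows loss of so short an insert.

6. Scan the active segment with alanine substitutions, reading death from fusions and ROS from peptides. Confirm that inactivating changes remove both responses from the whole protein.

If the fused segment kills and both responses need largely the same residues, screen for a receptor of that single epitope, using the fusion for death. Look elsewhere if intact fusions, including the flanked one, stay negative.

This format effect is documented in only one protein family, so let step 4 decide. Record format and dose with each result, because an active fusion does not establish activity without MBP.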